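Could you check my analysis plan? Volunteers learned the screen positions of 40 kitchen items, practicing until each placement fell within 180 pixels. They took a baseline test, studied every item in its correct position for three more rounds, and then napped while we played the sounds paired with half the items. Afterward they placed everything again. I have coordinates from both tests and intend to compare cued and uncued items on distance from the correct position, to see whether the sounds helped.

Your score is the right one. The case that calls for something else is when lenient practice leaves people with their own slightly wrong positions, and nothing corrects these between baseline and cueing. A sound then presumably reactivates the wrong position, and distance from the target can hide its preservation. There you would also measure how far each placement moved between tests.

Your volunteers, however, studied the correct positions again after baseline. Their baseline placements no longer tell you what they remembered on falling asleep, and movement away from those placements could be successful correction. Go ahead as planned.

1. For each item, calculate error = sqrt((x2 − xs)² + (y2 − ys)²), where (x2, y2) is the final placement and (xs, ys) is the studied position.
2. Confirm that the cued and uncued sets had similar baseline errors, so that neither was easier from the start.
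3. Subtract each volunteer's mean cued error from their mean uncued error.
4. Test these differences against zero and give a confidence interval. A positive difference means that cued items were recalled more accurately.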